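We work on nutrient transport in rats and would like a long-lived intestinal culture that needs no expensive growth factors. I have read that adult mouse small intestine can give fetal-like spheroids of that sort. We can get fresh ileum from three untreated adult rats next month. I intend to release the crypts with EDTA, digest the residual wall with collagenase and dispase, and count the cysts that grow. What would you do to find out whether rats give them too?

I would make sure that a blank plate cannot simply be blamed on seeding. In mice, this fraction fails in most animals when suspended directly in Matrigel, yet usually succeeds when it first adheres to the surface of set gel. Three negative rats in domes would therefore tell you little. The benefit is not established in rats, so divide each digest equally between both formats and include a mouse as a positive control.

For surface seeding, polymerise 150–200 µL Matrigel per well of a 24-well plate. Lay washed cells on it in 250 µL liquid EGF/Noggin/R-spondin medium and give them sixty minutes at 37°C. Draw off whatever has not stuck, then add a 100–150 µL Matrigel lid and let it solidify. Placing a cell-and-gel mixture on a coated well skips the attachment you need.

Give both formats 500 µL of that medium plus 10 µM Y-27632 for two days, followed by basal medium. Count cysts per animal from about day six. Ordinary organoids also become cystic beside mesenchyme, so confirm that growth persists after passaging removes it, without added factors.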